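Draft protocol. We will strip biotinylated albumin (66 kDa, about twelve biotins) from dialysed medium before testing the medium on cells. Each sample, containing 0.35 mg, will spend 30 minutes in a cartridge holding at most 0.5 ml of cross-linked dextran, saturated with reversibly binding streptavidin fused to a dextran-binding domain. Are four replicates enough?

Comments. Competition from free biotin is unlikely, since the medium is dialysed. What matters more is that a fixed space must hold binders attached through a bulky extra part. Such anchors keep binders well oriented, but probably use up surface, so fewer fit.

Here the dextran-binding domain is that extra part. Expect the cartridge to fill at about 0.25 mg, leaving albumin in every replicate, and its effects would be credited to the medium.

Amine-coupled agarose binds about twice as much per ml, although each molecule works less well. Before settling replicate numbers:

1. Rank resins by density times albumins per tetramer: roughly 15 nmol/ml × 1 for amine coupling, against 5 × 1.5 for the fusion.
2. Couple the streptavidin at 1 mg per ml of agarose, and load at most 0.4 mg per cartridge.
3. Confirm capacity by overloading a spare for 30 minutes and subtracting flow-through and wash protein from the input.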